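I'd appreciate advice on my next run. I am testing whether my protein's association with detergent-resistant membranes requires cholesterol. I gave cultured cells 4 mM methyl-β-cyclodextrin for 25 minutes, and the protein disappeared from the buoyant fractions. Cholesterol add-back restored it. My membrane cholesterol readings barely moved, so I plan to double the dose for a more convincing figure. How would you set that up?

Keep your present dose and find out what it removes. Gentle cyclodextrin exposure can strip phosphatidylcholine and sphingolipids with little change in overall cholesterol, and loading cholesterol might mask that damage. Doubling the dose would not separate these explanations. Experience varies among labs, so test this directly.

Set up vehicle, treatment, add-back and time-matched recovery dishes beside your gradient dishes on three separate occasions. Remove nuclei and collect membranes without detergent at 100,000 × g for one hour. Assay protein and cholesterol, and blot total target and flotillin to exclude protein loss.

The essential addition is to extract each sample with chloroform and methanol and quantify phosphatidylcholine and sphingolipids by mass spectrometry. Using amounts per milligram of protein, work out 1 − treated/vehicle for every class.

Should other lipids decline, call the effect cyclodextrin-sensitive and reversed by cholesterol loading. See whether add-back leaves them low or pushes cholesterol above control, as either could signal compensation. Your assay might also miss cholesterol lost only at the surface, so reduce its synthesis separately and look for the same displacement.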